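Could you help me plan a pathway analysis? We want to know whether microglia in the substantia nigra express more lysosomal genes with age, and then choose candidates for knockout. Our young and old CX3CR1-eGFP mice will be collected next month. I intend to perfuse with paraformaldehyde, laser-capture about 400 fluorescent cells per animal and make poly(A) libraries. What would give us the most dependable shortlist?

Your shortlist depends first on the RNA, and fixation would reduce its yield and quality, obscuring scarce transcripts. Ordinary fresh freezing usually leaves eGFP faint, so substitute sucrose preservation. Perfuse 20 ml of phosphate-buffered saline, then 20 ml of 20% sucrose in that buffer. Hold the unfixed brains overnight in cold, buffered 30% sucrose before freezing in −40 °C isopentane. Bright cells remain recognizable after ethanol and xylene, and RNA integrity numbers can exceed 8. Experience is limited to one laboratory, so confirm both on a spare animal before committing your old mice.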